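The size of any pool is set by what drains it as much as by what feeds it. Change the drain, and you can badly misjudge the supply.

Take yeast repairing a DNA break. Fresh histones arrive bearing an acetyl mark, so you would expect the mark to build up there. It can remain flat, probably because sirtuin enzymes strip it off so quickly. Inhibit them, and a brief rise appears. Delivery becomes visible when removal is blocked.

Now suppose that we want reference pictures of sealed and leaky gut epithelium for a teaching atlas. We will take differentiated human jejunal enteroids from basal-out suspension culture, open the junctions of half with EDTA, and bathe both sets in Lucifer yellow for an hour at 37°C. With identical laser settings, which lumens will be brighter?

Our pool is luminal dye, and the drain, corresponding to those enzymes, is the gap between cells. You also need a fact that no analogy supplies: these enteroids can pump Lucifer yellow inward, probably through BCRP on their apical membranes. With the drain shut, dye collects. With it open, the lumen approaches the bath. The sealed set may well be brighter, and our atlas's readers would take it for the leaky one.

Not every lab finds this, so try a time course on your own cultures. Unlike the yeast workers, we care about the drain itself, and should picture retention. Load with 100 µM dye for roughly 30 minutes at 37°C. Photograph the same enteroids over 90 minutes in medium containing calcium. Then add more EDTA than there are divalent cations, wait half an hour, and label as sealed those whose steady signal has dropped sharply.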